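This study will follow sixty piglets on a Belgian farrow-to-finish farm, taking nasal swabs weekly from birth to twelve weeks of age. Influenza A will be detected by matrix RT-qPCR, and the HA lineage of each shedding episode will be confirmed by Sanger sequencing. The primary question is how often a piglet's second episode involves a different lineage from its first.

A piglet is informative only if both episodes are typed, so sequencing losses compound. We will not rely on universal HA primers, because one or more such sets leave most European pig swabs without trustworthy sequence, even at high viral loads.

The lowest-Cq swab of each episode will be amplified with the pan-HA-SIV pool, comprising single pairs for avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. One-step reactions (25 µL, SuperScript III/Platinum Taq) will contain 5 pmol of each primer. Incubation at 48°C (30 min) and 94°C (2 min) will precede 45 cycles of 94°C (30 s), 55°C (30 s) and 68°C (40 s), with a final step at 68°C (2 min). This recovers approximately two thirds of swabs that fail universally primed sequencing.

Episodes that never fall below Cq 30 will mostly remain unsequenced, and the pool can miss a co-infecting lineage. All episodes will therefore also undergo lineage-specific multiplex RT-qPCR. We will report unresolved pairs separately and count a lineage change only when both episodes have a call.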